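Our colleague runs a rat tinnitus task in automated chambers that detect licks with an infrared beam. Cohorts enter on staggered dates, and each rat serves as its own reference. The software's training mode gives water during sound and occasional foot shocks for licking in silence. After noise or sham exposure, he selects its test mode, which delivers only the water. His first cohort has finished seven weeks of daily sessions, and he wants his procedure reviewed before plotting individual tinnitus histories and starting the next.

The mode change undermines those histories. His baselines describe rats whose silent licks were sometimes punished, whereas his later records describe rats free to discover that licking is safe. Even controls can cross the cutoff at the first test. Optical detection and staggered entry do nothing to prevent this.

The essential correction is to copy each rat's final training schedule and current into test mode, for shams too. Tinnitus-like licking can persist under mild, intermittent punishment while normal suppression is maintained.

For the next cohort, he should program a random mixture of roughly 200 sound and 50 silent trials, eight seconds apiece, using five bands. Water follows every third lick in sound and is never given in silence. The shock lasts one second at the lowest current that makes that rat leave the spout, generally 0.25–0.75 mA. It must spare the opening two seconds of silence and follow no more than half of silent licks, stopping at two per preceding band and ten per session.

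The analysis should omit lickless stretches that begin on a sound trial, then report licks per silent trial for each preceding band. The upper limit of four stable baseline sessions on these sensors sets the cutoff. Lasting behavior means consistently exceeding it in one or more bands through weeks five to seven.

He should then verify that shams remain within the cutoff, licking to sound has not shifted, and hearing thresholds are alike in positive and negative animals. Negatives should lick more in silence three hours after intraperitoneal salicylate at 350 mg/kg than after saline, recovering within five days. Even so, tinnitus remains an inference, and remission may include relearning.

The completed cohort cannot provide dependable daily histories. Shock-free testing suits only two or three widely spaced sessions judged against the range of time-matched shams, with separation narrowing on repetition. Evidence on daily shock-free testing is lacking, so he should plot his own shams to see how far they drifted.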